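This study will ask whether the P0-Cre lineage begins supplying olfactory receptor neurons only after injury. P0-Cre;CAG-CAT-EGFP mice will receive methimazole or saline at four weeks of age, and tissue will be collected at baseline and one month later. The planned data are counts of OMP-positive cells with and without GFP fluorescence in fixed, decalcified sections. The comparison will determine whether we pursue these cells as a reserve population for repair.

**Rationale.** The claim "only after injury" requires a trustworthy negative at baseline. In four-week-old P0-Cre mice, native CAG-CAT-EGFP fluorescence misses receptor neurons that ROSA26-lacZ shows with amplified staining. An existing contribution could therefore be mistaken for a new one. Promoter silencing and weak fluorescence are both unproven explanations.

**Primary measurement.**

1. We will add P0-Cre;ROSA26-lacZ animals to every group.
2. Their sections will be immunostained for β-galactosidase with tyramide amplification, together with OMP.
3. Thresholds will be fixed using identically processed Cre-negative tissue.
4. We will sample systematically, covering many labelled patches, and divide double-positive cell bodies by all OMP-positive cell bodies for each mouse.

**Local validation.** Results are mixed across laboratories, and the discrepancy is not established in older or regenerated epithelium. We will therefore run these checks at both ages.

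5. Adjacent sections from several GFP mice and Cre-negative controls will be read by native fluorescence and tyramide-amplified anti-GFP. Similar nonzero neuron counts will make GFP amplification unnecessary, whereas clearly higher amplified counts will lead us to adopt it. Either outcome leaves partial silencing possible. Two blank readouts will not distinguish silencing, failed recombination and true absence.
6. Before accepting a negative, we will confirm that each reporter labels nearly all receptor neurons after early ubiquitous Cre. This control does not test later recombination. Any claim involving Cre acting at the time of injury will require validation at that stage, with the ROSA26 comparison retained.

**Interpretation.** The lacZ counts may still omit some neurons, and labelling will be reported as Cre history, which alone does not prove neural crest origin. Groups will be compared within the same reporter and readout. If either reporter labels neurons in uninjured mice, we will reject "only after injury" and test instead whether injury increases the labelled fraction.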